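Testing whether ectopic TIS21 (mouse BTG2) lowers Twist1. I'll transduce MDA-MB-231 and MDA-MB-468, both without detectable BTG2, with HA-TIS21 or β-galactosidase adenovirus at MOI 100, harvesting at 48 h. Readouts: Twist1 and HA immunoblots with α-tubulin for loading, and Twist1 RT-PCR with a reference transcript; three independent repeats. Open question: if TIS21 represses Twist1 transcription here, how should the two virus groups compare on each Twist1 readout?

Transcriptional repression should lower Twist1 mRNA first, with protein following as the existing pool turns over. Twist1 is fairly short-lived, so 48 h should allow both to fall.

MOI 100 may well produce more TIS21 than cells normally contain. That would matter for a claim about what endogenous BTG2 does at its usual level, but the question here is what ectopic TIS21 does in cells lacking detectable BTG2. High expression is the intended treatment and would, if anything, make repression easier to see. The β-galactosidase virus at the same MOI accounts for infection and the general burden of expressing a transgene.

The straightforward prediction therefore holds. In each line with measurable starting Twist1, HA-TIS21 cells should give less Twist1 RT-PCR product relative to the reference transcript and a weaker Twist1 band relative to α-tubulin than β-galactosidase cells, across the three repeats. The HA band should appear only with the TIS21 virus, while α-tubulin and the reference transcript stay similar between groups.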